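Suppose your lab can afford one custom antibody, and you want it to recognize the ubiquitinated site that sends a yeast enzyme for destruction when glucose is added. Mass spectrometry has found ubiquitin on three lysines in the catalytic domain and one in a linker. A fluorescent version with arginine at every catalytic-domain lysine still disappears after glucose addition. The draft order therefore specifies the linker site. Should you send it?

A trace like this arises from all the substitutions acting together. One may block normal destruction while the others cancel that protection, possibly by unsettling the fold. The enzyme then vanishes on time although you hit the right residue. So hold the order. Make the four single mutants and one small combination, measure their starting levels against wild type, and then add glucose. Check the original mutant's starting level too, since a weak signal makes its loss especially uninformative. Choose a site whose replacement preserves the enzyme, even if it lies in the catalytic domain.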